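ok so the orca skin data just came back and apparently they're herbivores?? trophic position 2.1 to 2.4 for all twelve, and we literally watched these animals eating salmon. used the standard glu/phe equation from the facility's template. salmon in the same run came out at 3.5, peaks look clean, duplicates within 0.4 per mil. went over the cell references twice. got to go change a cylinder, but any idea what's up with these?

It's most likely the equation. The template probably assumes 7.6‰ enrichment per trophic step, which puts orcas about two levels too low, partly because Phe itself seems to become enriched. Your salmon and duplicates argue against a bad run.

A smaller enrichment factor won't rescue this, because your orcas' Glu minus Phe is about 8 to 11‰ below their prey's. Try proline, which may be less sensitive to diet quality: TP = 1 + (Pro − Phe − 3.1)/4.5. It works unevenly across labs and species, so check it against the roughly 4.5 expected from their salmon diet, and drop it if it misses badly. Absolute values are uncertain by about 1.5 levels, so compare only within this population's skin.

Also compare each amino acid with the salmon. If Phe is much higher in the orcas, see whether lysine tracks the baseline better. Have the facility check one skin sample by GC-MS too, since coelution can look clean.

For now, report the diet-based estimate, with proline alongside if it agrees and bulk δ15N as a cross-check.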